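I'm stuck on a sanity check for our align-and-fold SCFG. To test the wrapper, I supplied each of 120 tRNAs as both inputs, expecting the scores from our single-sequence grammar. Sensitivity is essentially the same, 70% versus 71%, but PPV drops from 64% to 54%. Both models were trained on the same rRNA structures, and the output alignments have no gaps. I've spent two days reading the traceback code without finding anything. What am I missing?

Your traceback is probably fine, because the two models aren't expected to agree on this test. A pair grammar given the same sequence twice scores every column as perfectly conserved. Those joint probabilities are not the single-sequence probabilities, which correspond to summing over everything the second sequence could have been. Training on the same structures doesn't change that.

The difference can easily favour pairing. Two unpaired columns each pay a cost for staying unchanged, whereas a base pair pays once, as a unit. If a pair is more likely to be conserved than two independent loop bases, every candidate pair gets a bonus. With real homologues, substitutions that break false stems push back, but a duplicate supplies none. You keep the true pairs and gain marginal ones, and your numbers imply about 17% more predicted pairs.

The quickest check needs only the parameter tables. For each canonical pair, calculate the log odds of emitting it identically in both sequences versus emitting its bases as two identical unpaired columns. Compare that with the corresponding single-sequence log odds. Higher values in the pair model support this explanation. If they're similar, compare the transitions for opening and extending stems, and confirm that both programs use the same decoding, since CYK and posterior decoding can give different PPVs.

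For a true equivalence test, build a temporary parameter file with gaps and mismatches forbidden, identical-column emissions set to the single-sequence values, and matching transitions. Provided the grammars then have the same rules, scores and structures should agree apart from ties. If the rules differ, independently rescore each traced parse and confirm that it equals the CYK optimum. Go back to the code only if one of those tests fails.

Then benchmark on distinct tRNA pairs at about 60 to 80% identity, where covariation should help. In production, have the wrapper send nearly identical inputs to the single-sequence grammar.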